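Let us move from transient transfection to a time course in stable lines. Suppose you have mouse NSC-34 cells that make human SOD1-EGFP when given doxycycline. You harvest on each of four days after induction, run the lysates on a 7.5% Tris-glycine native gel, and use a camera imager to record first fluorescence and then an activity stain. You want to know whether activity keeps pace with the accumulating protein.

Build those lines with SOD1-tdTomato, and save EGFP for microscopy and denaturing immunoblots. On this gel, the green fusion travels too near the cells' own SOD1 for accurate densitometry, whichever imager you use. The mouse enzyme adds activity without fluorescence, so your early, weakly expressing samples should look misleadingly active. The tdTomato fusion separates well enough to let you divide its background-subtracted clearing by its fluorescence. Support for this choice is qualitative, so first run parental cells alongside and confirm that they leave no clearing where the fusion runs.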